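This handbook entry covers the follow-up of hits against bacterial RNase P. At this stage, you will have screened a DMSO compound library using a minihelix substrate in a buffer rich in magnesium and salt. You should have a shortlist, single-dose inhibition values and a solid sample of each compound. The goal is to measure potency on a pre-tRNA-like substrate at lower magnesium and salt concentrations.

1. Test 0, 0.5, 1, 2, 5 and 10% DMSO under follow-up conditions first, because tolerance can drop from 30% in the screen to around 2% here.
2. Accept only levels that preserve the solvent-free initial rate, since limits vary between systems.
3. Calculate 100 × highest dose / stock concentration to learn the percentage your dosing requires.
4. If that exceeds the limit, concentrate stocks or dissolve solid in PEG 200, which can work at 10% final. Recheck solubility and tolerance.
5. Retain solvent-free controls, because vehicle controls alone conceal solvent inhibition.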